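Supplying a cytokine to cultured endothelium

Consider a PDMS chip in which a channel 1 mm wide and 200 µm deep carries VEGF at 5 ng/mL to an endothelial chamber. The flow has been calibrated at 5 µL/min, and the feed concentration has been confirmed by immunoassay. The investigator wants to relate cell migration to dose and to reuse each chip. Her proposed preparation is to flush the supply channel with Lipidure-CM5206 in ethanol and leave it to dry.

The solvent largely decides whether this phosphorylcholine (MPC) polymer works. Ethanol is attractive because it preserves channel dimensions, yet walls coated from it can take up about as much protein as uncoated ones. Chloroform expands PDMS, probably allowing chains to enter and become caught during drying. The resulting resistance survives several rounds of ethanol washing and heat sterilisation.

Bond the chip first. In a fume hood, combine 143 mg polymer with 2 mL absolute ethanol and 18 mL chloroform to obtain 0.5 wt%. Using glass and PTFE, fill and drain the supply channel, keeping the culture surface clear. Choose a contact time that leaves a spare chip undamaged. Because leftover chloroform harms cells, dry until the dimensions return and mass is constant, then sterilise and rinse with buffer.

The supporting evidence is narrow and concerns albumin. To verify the treatment, perfuse 0.2 mg/mL FITC-BSA for three hours through untreated, ethanol-coated and mixture-coated channels, then rinse and image them identically. Only the last should be clearly dimmer. Finally, measure VEGF recovery at 5 ng/mL.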